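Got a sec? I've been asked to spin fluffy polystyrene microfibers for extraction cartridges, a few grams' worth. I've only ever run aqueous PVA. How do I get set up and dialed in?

I'd start with polystyrene of about 200 to 350 kDa at 25% w/v in DMF. Stir it in a capped glass bottle overnight, warming to 40 or 50 °C if needed. A 20 mL batch contains 5 g, enough for a few grams after losses.

The big change from PVA is solvent handling. DMF is flammable, passes through skin and is toxic to the liver and reproduction, so spin in a fume hood or ducted enclosure. Use butyl gloves, since thin nitrile offers little protection, and a glass or all-polypropylene syringe with PTFE tubing.

Begin with a blunt 20 or 21 gauge needle, 1.5 mL/h, 15 to 18 kV and a 20 cm gap to grounded foil. Adjust the voltage until the cone holds steady, then catch some fibers on a slide and look for smooth strands a few microns wide. If you see beads, go up to 30%. If they land wet or fused, lower the flow or widen the gap. If they're too thick, dilute toward 20%.

Humidity matters a lot, so aim for 40 to 60%. Moisture solidifies the jet early and favors porous, lofty fibers, while dry air gives smoother fibers and flatter mats. For more surface texture, replace a quarter to half of the DMF with THF, though the tip will clog more often.

You'll make under 0.4 g per hour, so allow about two working days. Lift the fluff off every 20 to 30 minutes to keep it loose, with the voltage off and the needle discharged. Air it overnight in the hood, then vacuum dry at about 50 °C to constant weight.

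Pack weighed portions gently between frits, since overpacking raises the back pressure. Condition with methanol and then water, as dry polystyrene barely wets, and run a blank for leachables. Check your eluent before making the whole batch: methanol is fine, but dichloromethane, ethyl acetate, toluene and acetone will dissolve or collapse the fibers.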